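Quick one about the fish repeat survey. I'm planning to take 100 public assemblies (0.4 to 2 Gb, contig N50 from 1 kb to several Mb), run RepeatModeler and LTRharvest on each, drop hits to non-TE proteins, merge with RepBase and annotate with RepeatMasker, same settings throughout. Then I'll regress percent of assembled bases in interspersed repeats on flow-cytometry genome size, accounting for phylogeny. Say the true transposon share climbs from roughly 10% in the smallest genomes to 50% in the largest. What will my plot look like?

Suppose we ended up with a misleading plot despite identical settings and clean protein filtering. Working backwards, we would suspect the assemblies, because no annotation step can see repeats that were never assembled. With a contig N50 of 1 kb, young copies collapse or drop out, and LTRharvest finds few intact elements. RepeatMasker still recognises fragments, though, so breakage costs us much less than omission does.

How much omission would erase the trend? If a genome is 50% transposon and we lose half of those bases, we measure 25 out of 75, or 33%. To reach 10%, we would have to lose nearly 90% of them, consistently in the large genomes and hardly at all in the small ones. That is unlikely across 100 assemblies of mixed quality. Our flow-cytometry axis is also independent of these losses.

We might also miss old or lineage-specific elements, but building libraries for each species limits that, and it won't cancel a fivefold range.

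So we should see a clear positive relationship, rising from roughly 8 to 10% to roughly 35 to 45%, and it should survive phylogenetic correction. The slope will probably be somewhat shallower than the truth, with the poorest assemblies falling below the line. Colouring points by N50 and by assembled fraction of genome size will show that effect.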